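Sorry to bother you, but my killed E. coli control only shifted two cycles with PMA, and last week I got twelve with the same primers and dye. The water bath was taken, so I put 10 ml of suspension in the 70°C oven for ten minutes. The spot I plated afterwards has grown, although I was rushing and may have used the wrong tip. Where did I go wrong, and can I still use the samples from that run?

Most likely the cells weren't fully killed. Air transfers heat far more slowly than water, so 10 ml in an oven for ten minutes probably never got near 70°C. A wrong tip could explain the growth, but incomplete killing explains both that and the small shift. Two cycles means roughly a quarter of the DNA was still protected from the dye.

Repeat with 0.5 to 1 ml aliquots in a water bath or heat block at 70°C for 10 to 15 minutes, timing from when a dummy tube reaches temperature. Plate with fresh tips, and run portions with and without PMA. No growth and a shift near twelve settles it. If nothing grows but the shift stays small, check the lamp, then try fresh dye.

The samples are probably usable, provided only the control went in the oven. If the repeat works with the same dye, lamp and settings, keep the results and note that the run lacked a valid killed control. Any sample from that run showing a large PMA shift is further evidence that the treatment worked that day. For critical results, repeat from fresh material, since a later control can't prove that. If the samples were also meant to be heat treated in that oven, redo them, because their heat dose is unknown. The no-dye measurements of total DNA stand either way.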